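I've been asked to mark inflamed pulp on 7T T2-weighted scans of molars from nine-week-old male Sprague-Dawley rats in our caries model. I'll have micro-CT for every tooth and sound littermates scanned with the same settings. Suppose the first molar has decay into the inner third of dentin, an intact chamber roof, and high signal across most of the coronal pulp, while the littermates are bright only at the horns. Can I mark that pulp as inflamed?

I should think about when high signal would mislead me. In rats this young, healthy horns are almost always bright without any inflammatory cells, so brightness that stops at the horn can't tell me whether there is pulpitis. I'd also need care with an open pulp, where heavily inflamed tissue near the exposure looks dark.

Neither applies to this tooth. The roof is intact, the lesion is deep, and the signal runs well past anything in the littermates. Their age and scan settings match, so the comparison is fair. In this model, a broad bright area under a deep, closed lesion goes with more inflammatory cells, which makes the ordinary reading the right one.

I'll display the tooth beside a littermate's, outline the bright coronal region, and record the micro-CT depth with it. I'll describe the call as visual, since there is no validated cutoff. A severity grade would take histology, but I haven't been asked for one. If the molar looks like this, I'll mark it as inflamed.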